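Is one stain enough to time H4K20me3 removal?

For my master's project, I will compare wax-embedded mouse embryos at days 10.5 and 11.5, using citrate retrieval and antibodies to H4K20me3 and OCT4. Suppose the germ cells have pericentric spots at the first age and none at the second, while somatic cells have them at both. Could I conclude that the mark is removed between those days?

No. Routine preparation produces exactly that pattern, citrate retrieval included. Day 11.5 germ cells still carry H4K20me3, only less of it, so your somatic control cannot settle this. Dewax neighbouring sections and post-fix one for 30 minutes at 37 °C, which retains the signal, and the other for 10 minutes at room temperature. Photograph them with matching settings. Spots confined to the first mean the disappearance was artificial. Save fresh tissue for nuclear spreads too, as longer fixation can't recover everything. If either shows the mark, write "present", adding "reduced" if your intensities agree.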